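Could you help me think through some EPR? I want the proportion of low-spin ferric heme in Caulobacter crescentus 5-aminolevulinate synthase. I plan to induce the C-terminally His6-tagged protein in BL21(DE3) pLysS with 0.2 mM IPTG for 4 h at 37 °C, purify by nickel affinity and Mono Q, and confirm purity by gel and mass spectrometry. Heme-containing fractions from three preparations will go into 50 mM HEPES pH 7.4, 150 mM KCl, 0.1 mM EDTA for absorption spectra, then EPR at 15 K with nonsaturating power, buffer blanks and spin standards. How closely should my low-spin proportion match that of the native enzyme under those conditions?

If your proportion came out wrong despite clean gels, correct masses and good standards, the likeliest hidden cause would be an iron ligand that the native protein lacks. Buffer blanks cannot reveal that, and all three preparations would share it.

The His6 tag is one candidate, since histidine coordination can make ferric heme low-spin. To shift your answer by ten percentage points, however, it would have to convert a tenth of the heme from high-spin, or hold a substantial separate pool. The first requires an open or weakly occupied axial site within its reach, and the second requires a flexible peptide to retain heme through nickel binding, washing and Mono Q. Both are possible, but heme that survives two columns more probably sits in a protein pocket, and a tag is unlikely to displace well-positioned internal ligands. Your spectra also offer a check. Bis-histidine heme usually has its highest g value near 2.9 or above, whereas thiolate-ligated low-spin heme has it around 2.4 to 2.5. Thiolate ligation would exclude heme held solely by the tag, although only untagged protein would prove where any partner histidine came from.

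Imidazole from the nickel elution could similarly fill a vacant site. It would need to remain bound through Mono Q and transfer into HEPES, though, and those steps should remove nearly all of a reversibly bound small ligand. Appreciable carryover is unlikely.

I would expect your low-spin proportion to match that of the native heme-bound enzyme in the same buffer at 15 K, within EPR quantitation error, roughly 10 to 20% on the individual spin concentrations. Calculate it from integrated or simulated signals with the appropriate g-value and high-spin level-population corrections, because a small high-spin fraction can give a deceptively tall peak near g = 6.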